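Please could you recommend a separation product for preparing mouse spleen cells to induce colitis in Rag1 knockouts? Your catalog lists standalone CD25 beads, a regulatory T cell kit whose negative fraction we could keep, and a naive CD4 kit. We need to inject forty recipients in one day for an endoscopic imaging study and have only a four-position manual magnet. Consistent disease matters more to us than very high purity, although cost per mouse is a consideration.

I recommend the naive CD4 kit, provided it is the usual negative selection format that removes CD25+ and CD44-high cells. Removing both regulatory and memory cells favors consistent disease, and a single separation is manageable on your magnet.

At 4 to 5 × 10^5 cells per mouse intraperitoneally, prepare about 25 million cells to cover forty recipients and losses. Budget eight to ten sex-matched donor spleens, assuming roughly 3 million naive cells each. That means about a billion starting cells, so check the kit and column capacities before ordering. One or two rounds on four positions should suffice.

The other products suit different priorities:

- The regulatory T cell kit is best if you also want Tregs for a protected control group. Its CD4+CD25− fraction induces colitis well, but requires two separations.
- Standalone CD25 beads can be economical if you already have a CD4 enrichment kit. Used alone, they leave B and CD8 cells, so plan on roughly 20 million cells per mouse and a less defined inoculum. Pilot that dose rather than adding extra for reliability. Doubling it can prevent colitis, because a larger CD4 pool can rebuild regulation with help from B cells and residual Tregs, though the threshold may vary by facility.

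Pool all the cells, check for about 90% viability and naive CD4 purity, and keep them on ice, remixing between cages. Run a small pilot first if the model is new to your facility, since microbiota strongly affects onset. Take baseline endoscopy images, then resume around week three.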